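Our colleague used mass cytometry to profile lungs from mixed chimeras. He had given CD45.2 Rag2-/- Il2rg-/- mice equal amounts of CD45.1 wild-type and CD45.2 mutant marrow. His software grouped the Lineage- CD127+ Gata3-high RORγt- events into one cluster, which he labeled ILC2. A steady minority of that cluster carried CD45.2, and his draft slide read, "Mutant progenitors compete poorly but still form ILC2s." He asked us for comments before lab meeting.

The slide may be reporting a partial defect where the block is total. His CD45.2 channel pools mutant cells with host cells, and this strain can keep immature lung cells that fit his cluster's description. Neither the competitor marrow nor the metal tags separate the two. A steady minority is also just what background could produce.

We advised him to stain untransplanted, equally conditioned hosts with the same panel. The residual cells are known only from descriptive flow cytometry, and labs differ on finding them, so his own mice must settle the matter.

Above all, he should count only events bearing both ST2 and CD25, since the host cells lack them, and verify that untransplanted lungs leave this gate essentially empty. Within it, he should divide CD45.2 counts by CD45.1 counts for each mouse. Those ratios belong beside ratios from matched chimeras made with two wild-type marrows, because engraftment can favor either allele.

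If his CD45.2 cells lack both markers, the slide should say "inconclusive" until a donor label or genotyping of separately sorted cells identifies them.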